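How much of a molecule must survive for us to detect it? Spiders kept for years in strong ethanol at room temperature can still yield thousands of gene sequences. Drying probably slows RNA decay, and the software needs only overlapping pieces.

Likewise, insect brain slices digested with protease for expansion microscopy can brighten when stained again with antibodies, possibly because some binding sites, or scraps of the first antibody, remain. Both methods make do with remnants.

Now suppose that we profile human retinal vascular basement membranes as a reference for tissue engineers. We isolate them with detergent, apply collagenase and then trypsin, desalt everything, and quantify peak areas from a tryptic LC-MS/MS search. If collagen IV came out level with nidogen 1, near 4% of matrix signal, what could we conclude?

You will want to say that collagenase erased it. But an abundant molecule can be wrecked and still leave plenty to measure. Collagenase is our protease or our years on the shelf, and the remnant is probably NC1, collagen IV's resistant end domain. Blame the enzyme, and you could hand the engineers a faulty reference, three- to fivefold too low in collagen IV signal.

When the whole digest is analysed, collagen IV remains a leading component, at roughly 13–21% of matrix peak area. That figure comes from limited measurements, and no analogy could supply it. So 4% calls for troubleshooting. Centrifuge the digest and look under the microscope for undissolved membrane, inspect the NC1 peptide signals, and see whether the α1 chain gives about twice the area of α2.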